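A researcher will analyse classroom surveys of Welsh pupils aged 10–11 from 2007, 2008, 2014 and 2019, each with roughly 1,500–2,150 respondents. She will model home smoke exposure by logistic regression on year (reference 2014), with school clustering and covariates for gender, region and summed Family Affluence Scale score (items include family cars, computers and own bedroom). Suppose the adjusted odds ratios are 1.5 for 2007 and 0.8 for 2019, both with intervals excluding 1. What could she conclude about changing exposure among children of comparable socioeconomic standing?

I read these odds ratios as comparing children with the same affluence score, so I need to ask whether that means the same socioeconomic standing in each year. Between 2007 and 2019, laptops and tablets became much cheaper and more widespread. Owning several computers once marked a better-off household and later became ordinary. A shift of even one point matters on such a short scale, and any change in the items would add to it.

Which way would that push things? A child with a given score in a later survey probably ranks lower socially than an earlier child with that score. Since smoke exposure is commoner in poorer homes, the model would credit part of the decline to apparent enrichment, pulling the year effects towards 1. I would expect more distortion for 2007 against 2014, with the later comparison less certain.

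I think she can conclude that the odds of reported exposure fell at a given score, and the decline is probably real. She cannot treat 1.5 and 0.8 as the changes at comparable standing, which may well be larger. For that, she should convert scores to within-year ranks, refit, and check the result without the computer item.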